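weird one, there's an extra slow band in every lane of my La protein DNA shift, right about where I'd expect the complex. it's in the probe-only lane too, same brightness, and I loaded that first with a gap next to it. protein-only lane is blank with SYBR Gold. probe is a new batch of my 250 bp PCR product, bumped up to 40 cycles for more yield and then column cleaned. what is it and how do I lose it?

It's most likely an overcycling product. By 40 cycles the primers can run low, so strands reanneal into imperfect duplexes or tangles that migrate slowly and survive column cleanup. Your probe-only lane rules out La.

Remake it at 25 to 30 cycles with about 0.5 µM of each primer, pooling several tubes for yield. To rescue this batch, dilute some tenfold into fresh PCR mix with primers and run three cycles. Check it on your native gel beside the untreated probe, and if the band disappears, that's your answer.

If it persists, it's probably a longer misprimed product or single-stranded DNA. Cut the 250 bp band from a native polyacrylamide gel and elute by crush and soak, without heating, so the strands stay paired.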